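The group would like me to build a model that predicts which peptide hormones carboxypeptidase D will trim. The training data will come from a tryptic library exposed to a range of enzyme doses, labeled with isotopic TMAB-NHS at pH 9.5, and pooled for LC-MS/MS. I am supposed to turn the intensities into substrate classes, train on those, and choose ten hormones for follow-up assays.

I should train only on peptides free of Cys, Tyr and His, removing the others even where the matched form is unmodified. Experience at the bench is that peptides with these residues go up and down between TMAB channels without regard to dose. If I accepted every dip, false substrates could become training labels, and the model could learn preferences the enzyme lacks. Filtering is a workable default, although I cannot claim it is proven to do better than using the full set.

First, I will ask for different tag assignments across replicates, so I can distinguish losses that follow enzyme from losses that follow a reagent.

Next, I will search with TMAB on Lys and N-termini, with nontryptic C-termini allowed. The variable changes will be Met oxidation, one iodine (+125.897 Da) or two (+251.793 Da) on Tyr and His, and cyanylation (+24.995 Da) on Cys. Then I will filter by sequence and tally what goes. The removed peptides must stay out of the nonsubstrate class too, or I would teach the model that these residues block cleavage.

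For what survives, I will compute 1 − (enzyme intensity / control intensity). My working labels at the largest dose will be good from 60% upward and weak from 20% to below 60%. I expect some noise, and many real substrates will move only at that dose. Products that rise will be examined apart from the training set.

Extending the model to the missing residues would take another experiment. I would label identical enzyme-free aliquots with each tag, pool them, and search the pool and an unlabeled aliquot for the modifications. Only equal channels and negligible side products would justify restoring those peptides, and otherwise I would try label-free quantification first.

For this round, I will choose the ten hormones with the filtered model and flag any contribution from Cys, Tyr or His as untested, with no scoring penalty.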